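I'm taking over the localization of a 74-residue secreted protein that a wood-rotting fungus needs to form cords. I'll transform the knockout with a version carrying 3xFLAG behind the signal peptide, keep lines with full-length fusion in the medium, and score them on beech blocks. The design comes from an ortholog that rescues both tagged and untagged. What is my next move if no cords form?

Silencing would be everyone's first guess, but lines chosen for secreting the protein are plainly expressing it.

The weak link is choosing an attachment site because it suits a relative. Extra residues can get in the way of folding or binding, and family membership doesn't tell me where. Related bacterial proteins can need a reporter on opposite ends to be exported efficiently, possibly because it covers a signal.

My fusion might likewise fail where its cousin succeeds, and I'd be repeating transformations that could never work. Interchangeable orthologs can differ completely in tolerating one tag, for reasons unresolved, and even correct localization wouldn't clear mine.

So, provided the untagged gene restores cords, my next move is new constructs: a single Strep tag, and a tag at the other end. I'll count cords against wild type, knockout and untagged complement. Since every native fusion might fail, I'll stock the tagged ortholog now for imaging as a stated surrogate, and check its location against untagged native protein in fractionated wild-type mycelium.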